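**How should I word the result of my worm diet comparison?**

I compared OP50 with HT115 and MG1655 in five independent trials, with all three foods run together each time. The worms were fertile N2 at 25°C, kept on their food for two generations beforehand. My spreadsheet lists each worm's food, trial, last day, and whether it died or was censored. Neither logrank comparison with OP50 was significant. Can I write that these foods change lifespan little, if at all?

**Best answer**

What stands out is that you are comparing a B-lineage food with K-12 foods at 25°C. Under those conditions, more worms tend to die before about day 10 on OP50, but its survivors last as long or slightly longer. Logrank works best with a constant ratio of death rates. Here, late deaths can cancel the early difference and conceal a change of roughly 15% in mean lifespan. Your p-values therefore do not show that the effect is small.

1. Make one data subset for each K-12 food together with the OP50 control.

2. Run the generalized Wilcoxon test on each, using R's survival package: `survdiff(Surv(day, dead) ~ food + strata(trial), data = pair, rho = 1)`. This weights observed minus expected deaths by pooled survival, emphasizing early ages.

3. Correct for the two comparisons, for example with `p.adjust(p, "holm")`. Report your logrank results alongside them.

4. Give the difference in Kaplan-Meier mean lifespan. An approximate 95% interval is the difference ± 1.96√(SE₁² + SE₂²), using the standard errors of the two means. This interval tells you how large the effect could be, which a single hazard ratio cannot. Add the age at 75% mortality for each food.

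5. Calculate daily mortality as −ln(1 − deaths/number at risk), average it across trials, and plot it against age on a log scale. Parallel lines indicate proportional hazards. A gap that closes supports an early effect, which should recur in the separate trials.

6. Label Wilcoxon as post hoc, then confirm the finding in a new trial with that test prespecified as primary.

If the benefit holds, write "reduced early mortality," because it does not establish slower aging.

Never just pick the smaller p-value, as logrank remains better for proportional or late effects. The evidence for this timing is also narrow, so run a pilot if you change temperature, sterilize the worms, or start the diets in adulthood.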